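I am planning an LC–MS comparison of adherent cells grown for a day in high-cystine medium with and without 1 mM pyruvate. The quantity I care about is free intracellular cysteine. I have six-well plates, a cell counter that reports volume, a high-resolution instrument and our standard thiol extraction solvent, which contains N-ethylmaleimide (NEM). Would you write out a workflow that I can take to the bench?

A Cys–NEM peak is made during extraction, when NEM captures free cysteine. Pyruvate holds additional cysteine in a reversible adduct, 2MTDC, which comes apart as that capture proceeds. Even 0.5 mM NEM thus reports both pools, and free cysteine can drop without the peak changing.

Base your comparison on NEM-free extracts instead. Living cells irreversibly convert some free cysteine into 1DC, with dihydroxyacetone phosphate, and 3GC, with glyceraldehyde-3-phosphate. These serve as surrogates.

1. Seed matched wells for plain extraction, NEM extraction and cell volume.
2. Prepare NEM solvent: 80% methanol, 0.5 mM NEM and 2 mM ammonium formate, pH 7.
3. For standards, incubate 2.5 mM labelled cysteine with each triose phosphate separately at 1 mM for one hour at 37°C. Add ten volumes of NEM solvent.
4. Rinse cells twice on ice with ice-cold saline. Scrape into 500 µL of plain 80% methanol, or NEM solvent for the total-cysteine wells.
5. Spin at 17,000 × g for five minutes at 4°C and vacuum-dry 350 µL of supernatant.
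6. Redissolve in 40 µL of 80% methanol per µL of cell volume, vortex and respin. Reserve an aliquot for 2MTDC before spiking the standards equally, because they contain NEM.
7. Run alkaline ZIC-pHILIC, monitoring the conjugates and 2MTDC at [M−H]⁻ 192.0336 and 190.0180, respectively, and Cys–NEM at [M+H]⁺ 247.0747. Expect 1DC just before 3GC. Match retention and fragments to standards to exclude isomeric carboxyethylcysteine.
8. Calculate conjugate-to-standard ratios, then fold changes against controls.

Sequestration lowers the conjugates and raises 2MTDC without reducing Cys–NEM. Measure triose phosphates and spent-medium conjugates, since altered precursors or export can mimic this decline. The supporting evidence is narrow and indirect, so verify a rise across 50–800 µM cystine and a fall with 0.5 µM erastin. The conjugates accumulate, so they give no concentrations and may miss rapid changes.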